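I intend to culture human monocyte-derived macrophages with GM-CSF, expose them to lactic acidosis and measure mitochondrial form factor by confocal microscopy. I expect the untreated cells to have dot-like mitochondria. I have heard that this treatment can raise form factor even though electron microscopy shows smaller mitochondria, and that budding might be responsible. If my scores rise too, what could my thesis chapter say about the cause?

Before naming any cause, I need size and shape measured side by side on the same day. In these cells, 10 mM lactic acid at pH 6.5 gives smaller electron microscopy profiles on day 3 and a higher confocal form factor on day 5. Budding during fission is one possible explanation. But the day and the method both differ, and the mitochondria might instead fragment early and then elongate as the cells adapt.

The score cannot choose between those accounts. It is perimeter²/(4π × area), which gives about 1.5 both for a rod three times as long as it is wide and for a circle touching a bud a quarter of its diameter. Unresolved clusters raise it as well.

First, I will check that my controls score near 1. If they do, a rise by itself means only that the objects are less circular.

Second, I will extract length and area from the same images, compare them with that day's controls and examine high-scoring objects under coded filenames. Longer, smooth tubules would favor elongation. Small budded or dumbbell forms among smaller fragments would favor fission. I will also shift the threshold, since clumps that separate suggest optical merging, though a thin bud neck can break the same way.

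Third, if that leaves me undecided, I will try live imaging or electron microscopy on the matching day. On the micrographs I will measure maximum Feret diameter, the greatest edge-to-edge distance of each profile, and compare both means and distributions. Smaller profiles would fit fragmentation, although thinner tubules or the loss of large mitochondria can give them too.

If the score rises, my results section will say, "Mitochondria became less circular under lactic acidosis." The discussion will offer budding and later elongation as possibilities, and I will favor one only where my same-day sizes and raw shapes support it.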